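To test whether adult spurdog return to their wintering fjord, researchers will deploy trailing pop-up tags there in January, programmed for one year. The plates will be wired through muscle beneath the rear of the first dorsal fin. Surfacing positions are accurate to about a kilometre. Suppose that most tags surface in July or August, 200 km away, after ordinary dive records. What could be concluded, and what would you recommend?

Model answer: Position error is a natural concern, but one kilometre cannot explain a distance of 200.

More important is that the observation lasts only as long as flesh retains a fastening under load. Continual pulling can move a wire slowly through soft tissue, so the attachment may decide when a record ends.

Spurdog can shed muscle-mounted tags after six to seven months as the wires migrate, probably under drag. Summer surfacing matches this, and finding plates still on the tags would support it. The positions would show only that the sharks were away in summer. Counting them as failures to return would underestimate fidelity, because the records stop before any return is due.

Testing winter return requires plates set farther forward, with the front wire through the cartilage at the base of the first dorsal spine. The researchers should locate this in a comparable carcass, then pass the front hollow needle through it from flank to flank in each shark, avoiding the hard spine and the vertebral column. The rear needle should follow a parallel path through muscle, one hole spacing behind, before both wires are threaded and the plates secured.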